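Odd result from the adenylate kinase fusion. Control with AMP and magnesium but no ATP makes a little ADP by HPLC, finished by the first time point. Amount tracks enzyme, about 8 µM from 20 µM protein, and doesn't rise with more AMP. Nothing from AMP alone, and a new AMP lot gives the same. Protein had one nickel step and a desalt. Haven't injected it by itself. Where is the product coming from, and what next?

The ADP almost certainly comes from nucleotide that co-purified with your protein, which nickel and a desalt often leave behind. You have either 8 µM carried-over ADP or about 4 µM ATP, which reacts with AMP to give two ADP.

Quench 20 µM protein alone with acid, spin, neutralise and inject it beside standards. ADP already present means simple carryover, while ATP that disappears with AMP means a brief reaction. A 260/280 well above 0.6 would support either, though so little nucleotide may barely shift the ratio of a large fusion.

To clean it up, wash the nickel column extensively with 0.5 to 1 M NaCl, then add ion exchange or gel filtration. If nucleotide persists, treat with apyrase and repurify. Then check that the no-ATP product is gone and the enzyme still works with ATP. For routine kinetics, nanomolar enzyme should make this background negligible, so just subtract the no-ATP blank.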